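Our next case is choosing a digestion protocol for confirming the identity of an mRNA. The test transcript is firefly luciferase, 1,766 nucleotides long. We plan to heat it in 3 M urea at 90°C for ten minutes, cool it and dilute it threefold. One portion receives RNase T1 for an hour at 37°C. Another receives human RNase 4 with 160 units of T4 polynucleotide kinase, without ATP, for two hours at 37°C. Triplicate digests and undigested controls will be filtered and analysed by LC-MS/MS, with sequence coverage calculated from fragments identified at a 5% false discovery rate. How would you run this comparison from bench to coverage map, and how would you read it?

The comparison turns on how many fragments are distinctive enough to place. T1 cuts after G, roughly every four nucleotides, producing many short or repeated pieces. RNase 4 cuts mainly after U followed by A or G, roughly every eight, so more of the transcript ends up in unique fragments.

Only one arm receives kinase, which could itself improve coverage. Without ATP, it removes 3′ phosphates and 2′,3′-cyclic phosphates, pooling RNase 4 products into one hydroxyl form and helping weak fragments get identified. To explain the ranking, though, mixed ends would have to cost T1 a large share of its identifications. A thorough T1 digest already has mostly 3′ phosphates, and no end treatment makes a repeated trinucleotide unique. For a random sequence, roughly half the nucleotides fall in T1 fragments of six or more, against about four fifths for RNase 4. The kinase is also a legitimate part of the protocol you are choosing.

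Filtration losses might not cancel either, because RNase 4 fragments are longer. Most are still only a few kilodaltons, so losses should be small with a low-binding particulate filter.

I would split one denatured stock, dilute to 1 M urea in each enzyme's buffer, digest as planned, then filter and promptly inject equal amounts with blanks between. Search with the appropriate ends, mainly 3′ hydroxyl for RNase 4 and linear or cyclic phosphate for T1, using the same missed-cleavage allowance and decoy strategy at 5% FDR. Undigested controls should yield almost no matches. Divide the positions covered by uniquely mapped fragments by 1,766, and show ambiguous matches separately. Expect clearly higher coverage from RNase 4 with kinase, and choose it if the maps agree. Gaps at very short or very long predicted fragments are expected, and T1 may fill some, while a consistently missing, readily detectable fragment deserves a check for a sequence change.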